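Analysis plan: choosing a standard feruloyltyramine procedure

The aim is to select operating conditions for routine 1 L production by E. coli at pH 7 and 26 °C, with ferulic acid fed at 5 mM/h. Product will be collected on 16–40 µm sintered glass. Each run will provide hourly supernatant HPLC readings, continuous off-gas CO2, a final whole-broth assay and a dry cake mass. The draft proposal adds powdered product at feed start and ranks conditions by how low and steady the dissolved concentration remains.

A ranking based on dissolved concentration would favor seeding, and could select a broth that clogs the filter. Seeds suppress the spike without preventing the initial respiration drop or improving titer.

The default will therefore be unseeded, and the primary outcomes will be filtration time and recovery. Equal volumes will be filtered on harvest day at the same area and vacuum, because storage can itself impair filtration. Cakes will be washed with 2% HCl and dried.

Whole-broth solids will be dissolved in pH 11 buffer for assay. Precipitated product equals total minus dissolved product. Recovery equals dry cake mass times mass purity, divided by total product mass in the volume filtered.

An overshoot to about 2 mM and a halving of respiration that reverses within five hours will count as normal. A lasting drop with substrate accumulation will prompt slower feeding if early, or harvest if late.

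Evidence against seeding is sparse, so if unseeded runs fail, smaller or later doses will be tested against a concurrent unseeded control using the same outcomes.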